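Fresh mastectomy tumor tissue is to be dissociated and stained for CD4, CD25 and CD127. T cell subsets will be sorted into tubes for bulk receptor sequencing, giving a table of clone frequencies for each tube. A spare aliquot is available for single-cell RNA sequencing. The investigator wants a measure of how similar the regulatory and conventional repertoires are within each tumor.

A tube's repertoire is the weighted average of the populations entering it. Let clone i have frequency rᵢ in CD25+CD127-low Tregs, cᵢ in CD25-negative cells, and dᵢ in CD25+CD127+ cells. If everything outside the Treg gate enters one tube, with a double-positive fraction w, that tube contains

qᵢ = (1 − w)cᵢ + wdᵢ.

Its Morisita–Horn similarity to Tregs is therefore

2[(1 − w)Σrᵢcᵢ + wΣrᵢdᵢ]/(Σrᵢ² + Σqᵢ²).

Even when Tregs share nothing with CD25-negative cells, the term wΣrᵢdᵢ survives. It can be substantial in breast tumors, where double-positive cells may be activated, Treg-like and clonally related to Tregs. Pooling can thus create apparent overlap between lineages.

Because q cannot be unmixed afterward, collect three tubes. Report the r–c, r–d and c–d similarities per patient, along with clones common to all three, and judge rare matches against measured sort impurity.

The Treg-like reading has only modest evidence behind it. Index-sort the spare aliquot and compare FOXP3, CCR8, LAYN and CTLA4 across the gates, since bulk RNA cannot distinguish a mixture from an intermediate state.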